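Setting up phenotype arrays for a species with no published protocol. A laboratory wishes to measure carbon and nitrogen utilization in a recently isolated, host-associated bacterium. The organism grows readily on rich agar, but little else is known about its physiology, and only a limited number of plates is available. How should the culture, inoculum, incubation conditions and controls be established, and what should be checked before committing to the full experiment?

Spend two or three plates on a pilot, after settling what you can in ordinary microplates. Freeze a purified stock, identify it by 16S sequencing, and borrow starting conditions from its nearest relatives. Check temperature, oxygen and salt preferences, starting near the host's conditions.

Subculture twice on the same agar and harvest at a fixed age, usually 18 to 24 hours. Swab gently into inoculating fluid without carrying over agar, aiming for about 85% transmittance and 100 µL per well. If carryover causes background, wash the cells or use R2A agar.

Using spare fluid and dye, compare three cell densities with no carbon, glucose, pyruvate and dilute broth, plus cell-free blanks. Choose the density that best separates positives from the no-carbon control. If only broth works, add vitamins and 0.005 to 0.01% yeast extract, rechecking background. If cells grow without color, try another dye or measure turbidity. The standard IF-0a fluid may itself inhibit Photorhabdus, so for that genus, or if signals stay weak, compare it with M9 salts containing identical nutrients, and switch if M9 gives stronger color.

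Run the carbon pilot first, because nitrogen plates need a usable carbon source. Confirm that signal then depends on added nitrogen, testing ammonium and glutamine, since supplements can mask this. Read every 15 to 30 minutes for 72 hours, limiting evaporation.

Commit when negative controls stay low, positives repeat from independent cultures, and well contents streak out pure. Budget for three biological replicates, reserving a plate for repeats.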